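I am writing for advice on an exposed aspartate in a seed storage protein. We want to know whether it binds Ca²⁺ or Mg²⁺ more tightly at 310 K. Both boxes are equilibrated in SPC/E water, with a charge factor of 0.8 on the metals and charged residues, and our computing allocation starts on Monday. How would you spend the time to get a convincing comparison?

Your present setup could favor magnesium by about 3 kJ/mol artificially, because 0.8 tends to underbind calcium at carboxylates. Longer sampling cannot repair that.

Spend the first runs on acetate. Scale metal and partner by 0.85 for Ca²⁺ and 0.80 for Mg²⁺, maintain neutrality, and refine each factor independently until the standard binding free energy matches experiment. Carry those factors into the protein, and claim selectivity only where it clearly surpasses the acetate baseline. Leave small differences open, as this calibration has not been validated against measured protein affinities.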